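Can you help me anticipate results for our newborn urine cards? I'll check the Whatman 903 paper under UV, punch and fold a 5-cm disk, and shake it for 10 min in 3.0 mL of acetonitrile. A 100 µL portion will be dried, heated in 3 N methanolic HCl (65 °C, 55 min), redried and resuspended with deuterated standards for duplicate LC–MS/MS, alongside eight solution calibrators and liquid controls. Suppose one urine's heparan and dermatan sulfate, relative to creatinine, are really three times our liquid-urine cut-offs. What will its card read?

The instrument responds to methylated disaccharides released from whatever heparan and dermatan sulfate reaches the methanolysis tube. Both are highly charged polysaccharides that dissolve in water but are essentially insoluble in neat acetonitrile. A dried disk supplies almost no water, so they will stay on the paper. Recovery below about one-third would hide a threefold elevation, and recovery here is likely to be near zero.

The controls would not reveal this loss. Solution calibrators and liquid controls bypass the paper, and the deuterated standards enter after extraction. A urine containing neither polymer would look much the same, with good internal standard peaks and only background analyte signal.

Creatinine may also extract incompletely, but that cannot reliably compensate. This small molecule should be recovered better than the polymers, and dividing background by very little creatinine would only give an erratic ratio.

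The card will most likely read near blank or below quantification for both analytes, giving a false negative or an unreportable ratio despite passing controls. Elution should instead use water or dilute aqueous ammonia, such as 0.01 M. Before the liquid cut-offs are applied, recovery of both polymers and creatinine should be checked using the same elevated urine in liquid and dried form.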